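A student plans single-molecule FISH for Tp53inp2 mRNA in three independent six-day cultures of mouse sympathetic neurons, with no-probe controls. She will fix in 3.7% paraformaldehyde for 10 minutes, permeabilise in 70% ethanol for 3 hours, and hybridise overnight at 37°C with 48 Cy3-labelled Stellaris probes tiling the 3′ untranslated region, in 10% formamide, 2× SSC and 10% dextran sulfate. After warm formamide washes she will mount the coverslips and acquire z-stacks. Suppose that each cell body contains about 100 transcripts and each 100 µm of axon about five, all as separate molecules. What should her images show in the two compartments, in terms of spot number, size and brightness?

Let's start with one transcript. It carries up to 48 dyes within a region generally smaller than the microscope can resolve, so we see a spot whose width is set by the optics and whose brightness is set by the number of bound probes. Neither depends on how many other transcripts the compartment holds.

Could stray probes give us convincing spots? Our no-probe control measures only autofluorescence, so it cannot answer that. But one misplaced oligo carries one dye, while a real target probably carries a few dozen. Many different probes would have to gather in one place to imitate it, which is unlikely with a normally designed set and formamide washes. We mainly expect dim haze, with any sticky aggregates standing out by their irregular size or intensity.

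Now we compare the compartments. The cell body is thicker and has more autofluorescence and out-of-focus light, so background will not cancel in raw intensities. We should subtract it locally, and expect somewhat lower contrast there. What about crowding? A cell body roughly 15 to 20 µm across holds a few thousand cubic micrometres, while 100 spots together occupy roughly ten or less. Even allowing for the nucleus and flattening, few will overlap if we count through the stack in three dimensions.

So she should see about 100 discrete spots per cell body and about five per 100 µm of axon, perhaps slightly fewer through incomplete detection. In both places they should be diffraction-limited, roughly 0.3 µm wide with a high-aperture objective and longer along z, with about the same background-subtracted brightness. The axonal spots will be fewer, but each should look like a spot in the cell body, and the no-probe controls should lack comparable puncta.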